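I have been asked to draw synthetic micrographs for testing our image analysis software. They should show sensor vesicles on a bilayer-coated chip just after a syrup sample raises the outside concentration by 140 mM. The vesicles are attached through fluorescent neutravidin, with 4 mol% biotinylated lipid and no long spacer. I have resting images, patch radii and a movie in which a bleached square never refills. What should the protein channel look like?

My first thought is to keep the disc uniformly bright, with any broken bonds left where they stood. But that movie only tells me what thermal motion can do. A water blister stretches the bonds around it, producing a much steeper chemical potential gradient toward close contact. Even this packed layer should give way, so I need holes with essentially no linker signal.

Will blisters open at all? The osmotic pressure jump ΔΠ has to beat roughly c√(k·kBT), with c the bond density, k their stiffness and kBT the thermal energy. For this linker, 25 mM would do almost nothing, but 140 mM could lift up to about half the patch.

I will keep the surrounding signal fairly even, add no prominent rims, and enlarge the outline by about the hole area. With bonds conserved, brightness follows initial area divided by remaining adhered area, so it should barely rise.

Where do the holes go? Their fractional reach inward scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is patch radius and K is membrane water permeability. Their size, spacing and offset from the edge follow √(αz/K), with α the Darcy water mobility and z the gap height. My dense, short bonds mean low D, α and z. I will therefore draw a fringe of tiny, close-set holes and leave the middle mostly whole. These relations have only qualitative experimental backing, so I will vary the dimensions between images.

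Before anyone relies on my drawings, I want real lipid and linker movies starting within seconds of the addition. Holes should line up with domes, and the background-subtracted linker sum should hold steady. Loss beyond bleaching would suggest rupture, and the evidence for conservation is thin enough to warrant looking.

I will label everything as early frames only. Minutes later, bonds may stall or break, and blisters may bud.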